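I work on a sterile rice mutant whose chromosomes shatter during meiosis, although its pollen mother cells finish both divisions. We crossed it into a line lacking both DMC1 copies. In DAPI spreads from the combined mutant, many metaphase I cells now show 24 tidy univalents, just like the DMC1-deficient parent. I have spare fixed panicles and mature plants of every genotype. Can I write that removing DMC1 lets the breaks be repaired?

Counting those cells as repaired could overstate rescue, because broken chromatids can look whole, probably while cohesion holds them against their sisters. Spread slightly older anthers and score about 50 cells per genotype at anaphase II to early telophase II, across several plants. Divide fragmented cells by cells scored for each plant, and compare with both parents. Claim repair only if fragmentation stays near the DMC1-deficient parent's level and breaks demonstrably form. Check that seed set approaches that parent's too. If nearly all these later cells contain fragments, repair remains defective.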